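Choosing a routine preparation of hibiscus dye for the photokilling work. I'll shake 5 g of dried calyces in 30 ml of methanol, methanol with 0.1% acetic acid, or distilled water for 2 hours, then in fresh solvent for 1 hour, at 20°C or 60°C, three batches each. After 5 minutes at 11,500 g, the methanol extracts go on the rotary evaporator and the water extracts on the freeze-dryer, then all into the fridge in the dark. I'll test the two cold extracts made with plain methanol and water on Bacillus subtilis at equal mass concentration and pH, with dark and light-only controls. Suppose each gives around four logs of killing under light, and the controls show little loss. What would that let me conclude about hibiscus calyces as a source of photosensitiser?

Let's trace what actually reaches the bacteria. We have two extracts, made in different solvents, dried in different ways and compared at the same mass concentration and pH. Each kills about 99.99% of the cells under light, while the controls show little loss.

Could the preparation have created the activity? Heat can degrade anthocyanins, and acidic methanol can esterify plant acids. But the 60°C and acetic acid batches aren't the ones we are testing. The methanol extract may see mild warmth on the evaporator, and the calyces supply some acid of their own, but the water extract is made cold and freeze-dried. For an artefact to explain our result, both gentle routes would have to generate enough photosensitiser for similar killing. It is much more likely that both extract something already in the dried calyces. Their compositions will differ somewhat, but that doesn't undermine the shared activity.

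Could acidity or ordinary antibacterial compounds be responsible? Hibiscus has plenty of both, but the dark controls contain them too and show little killing. The light-only controls show that the lamp alone is insufficient. Acidity may help the photochemical killing, so we should state the pH with the result and keep the light-only control at that pH.

We can conclude that dried hibiscus calyces contain readily extractable material that photosensitises the killing of B. subtilis, giving about four logs under these conditions, and that either cold water or cold methanol recovers it. We haven't identified the active molecule, and similar killing at one dose doesn't establish identical potency. For routine work, cold water extraction is a sensible choice because it avoids methanol, unless yield or freeze-drying time favours the methanol route.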